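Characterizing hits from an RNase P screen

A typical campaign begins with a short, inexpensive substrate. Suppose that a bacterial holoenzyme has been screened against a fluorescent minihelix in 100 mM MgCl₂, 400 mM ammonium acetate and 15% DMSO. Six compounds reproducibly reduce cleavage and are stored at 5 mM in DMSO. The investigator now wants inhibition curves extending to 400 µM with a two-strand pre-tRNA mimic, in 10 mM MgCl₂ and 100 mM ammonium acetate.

Although the enzyme is unchanged, its solvent tolerance also depends on substrate and buffer. A ceiling near 30% DMSO with a minihelix in concentrated salts can become about 2% with a more native substrate in dilute salts. Weaker RNA folding or binding is a possible, untested explanation, and each system needs its own check.

First calculate the demand: solvent percentage = 100 × highest dose / stock concentration. Here it is 100 × 0.4 mM / 5 mM, or 8%, so substantial inhibition should be expected.

Next, run the follow-up reaction without compounds at 0, 0.5, 1, 2, 5, 8 and 10% DMSO. Divide each initial rate by the rate at zero. Usable concentrations give ratios near one.

If 8% fails, prepare stronger stocks or dissolve new solid in PEG 200, which can support this assay at 10%. Verify solubility and repeat the series with PEG.

Finally, establish linear read times in the chosen solvent and confirm inhibition on a denaturing gel. Always include solvent-free wells, because a vehicle control is scored as fully active however slow it is.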